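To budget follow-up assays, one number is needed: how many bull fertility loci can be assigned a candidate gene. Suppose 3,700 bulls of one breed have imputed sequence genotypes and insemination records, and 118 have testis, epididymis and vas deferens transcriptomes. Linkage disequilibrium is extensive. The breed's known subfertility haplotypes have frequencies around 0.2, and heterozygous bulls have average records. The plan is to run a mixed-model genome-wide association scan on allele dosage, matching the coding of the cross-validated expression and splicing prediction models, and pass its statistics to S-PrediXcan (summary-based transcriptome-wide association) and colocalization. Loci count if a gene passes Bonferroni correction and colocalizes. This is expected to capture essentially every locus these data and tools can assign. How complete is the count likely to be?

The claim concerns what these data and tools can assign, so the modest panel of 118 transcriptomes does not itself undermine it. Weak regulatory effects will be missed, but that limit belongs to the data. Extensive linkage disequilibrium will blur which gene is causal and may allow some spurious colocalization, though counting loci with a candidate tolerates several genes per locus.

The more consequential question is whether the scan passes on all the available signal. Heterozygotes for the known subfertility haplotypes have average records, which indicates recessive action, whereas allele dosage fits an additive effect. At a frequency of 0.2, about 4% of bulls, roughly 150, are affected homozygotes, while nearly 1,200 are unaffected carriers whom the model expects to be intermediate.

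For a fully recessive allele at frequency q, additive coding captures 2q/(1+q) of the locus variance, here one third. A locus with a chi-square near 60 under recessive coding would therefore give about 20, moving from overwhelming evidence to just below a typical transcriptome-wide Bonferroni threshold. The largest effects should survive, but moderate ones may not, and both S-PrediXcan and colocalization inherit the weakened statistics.

That loss is unavoidable only if the scan must share the prediction models' coding. The two describe different biological steps. Each copy of an allele can shift expression or splicing by the same amount, while fertility holds up until both copies are affected. Dosage weights and recessive association statistics can therefore identify the same haplotype.

Combining them makes gene P values approximate, because the covariance among dosages is not exactly that among recessive tests. Whether the result remains useful does not follow from the stated facts. Evidence from experiment, though thin, indicates that it does, and that it can yield candidates where the additive scan shows no significant peak.

The planned figure is thus likely to be an underestimate, by an amount that depends on the unmeasured effect sizes. I recommend fitting both recessive codings at each variant, retaining the one with the smaller P value, and expressing its effect relative to the alternate allele. These statistics should be run through S-PrediXcan and colocalization alongside the additive ones. Since selecting a coding exaggerates significance, background inflation should be examined and colocalization should remain mandatory. The budget should cover every distinct locus that gains a gene in either analysis.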